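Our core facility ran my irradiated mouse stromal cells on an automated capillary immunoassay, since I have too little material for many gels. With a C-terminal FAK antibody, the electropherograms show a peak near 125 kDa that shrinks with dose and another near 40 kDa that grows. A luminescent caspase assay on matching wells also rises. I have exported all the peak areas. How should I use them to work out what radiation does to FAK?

The usual analysis divides the small peak by the sum of both and calls that the fraction cleaved, which assumes that one protein came from the other. Genotoxic stress can instead induce FRNK, a roughly 40 kDa product of an internal promoter, while FAK disappears independently. FRNK is identical to FAK's C-terminal region. A capillary identifies proteins by size and epitope just as a blot does, so it has the same blind spot, and the caspase signal does not resolve it. Keep the two areas separate and proceed as follows.

1. Locate your epitope relative to methionine 693, where FRNK begins, and check the locus for the internal promoter. Run a time course to choose a harvest point.
2. Irradiate with QVD-OPh present and confirm that caspase activity is blocked. An FRNK peak will remain.
3. Give most of your effort to irradiating comparable cells that cannot make full-length FAK. Verify that the disruption is upstream and spares the FRNK unit. A 40 kDa peak in these cells cannot be a FAK fragment. Leave cleavage-site mutants until you know.
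4. Add actinomycin D at 0.2 µg/mL or cycloheximide at 5 µg/mL when you irradiate. Both suppress FRNK, but their effects on apoptosis make this inconclusive alone.
5. Measure RNA by RT-PCR. FRNK induction raises its unique noncoding first exon and a region common to both transcripts, while leaving a FAK-only region unchanged.
6. Delete the FRNK-specific noncoding region. The small peak should disappear with FAK expression retained.

Investigate the shrinking large peak in its own right. Rescue by E64d and overlap with LAMP2 staining would point toward lysosomes, although E64d blocks calpains as well.

Not every cell type induces FRNK, and yours may truly cleave FAK. Until these results are in, label the peak as a 40 kDa C-terminal immunoreactive species.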